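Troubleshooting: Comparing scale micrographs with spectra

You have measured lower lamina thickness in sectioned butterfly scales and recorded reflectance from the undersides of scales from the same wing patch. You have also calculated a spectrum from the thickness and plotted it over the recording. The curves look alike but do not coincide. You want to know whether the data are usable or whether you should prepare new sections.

**Likely explanation:** Recorded peaks and troughs commonly sit 40–80 nm redward of a calculation that uses an index of 1.56. This is equivalent to an extra 20–25 nm of lamina. Its cause is unknown, and it is not in itself a reason to section again.

**What will not help:** Correcting a 5° tilt recovers about 1 nm of thickness. Allowing for metal coating or oblique light enlarges the mismatch. Forcing agreement through the index takes an implausible value near 1.75.

**Procedure:**

1. Confirm that thickness was read edge-on, at the stage tilt where the lamina's visible face changes from upper to lower. You need twelve or more readings over three scales, without pooling cover and ground scales.
2. Check the model. Its maxima should follow λ = 2nd·cosθ/(m + ½), with index n, thickness d, internal angle θ and integer m. Average the spectrum over the thickness distribution and illumination cone, which takes about 2.5% off peak wavelengths at a numerical aperture of 0.5.
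3. Move the calculated features 40–80 nm toward the red before judging agreement. For a 240 nm lamina, the ideal 499 nm peak becomes 487 nm through that objective, so a recording near 525–565 nm is as expected.
4. Likewise, accept spectrally fitted thicknesses that exceed your sections by 20–25 nm.
5. Establish your own correction, since not every lab finds the same thing. Fit one offset, in wavelength or thickness, to paired sections and spectra of several thicknesses, then verify it on withheld specimens.

**When to look further:** Investigate erratic offsets or mismatched shapes. Index-matched oil removes structural color and exposes any pigment. A strong thickness gradient can erase a peak.

**Scope:** These values rest mainly on one setup, for 90–260 nm laminae at 400–700 nm. They are untested for multilayer or ridge reflectors and do not predict whole-wing color.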